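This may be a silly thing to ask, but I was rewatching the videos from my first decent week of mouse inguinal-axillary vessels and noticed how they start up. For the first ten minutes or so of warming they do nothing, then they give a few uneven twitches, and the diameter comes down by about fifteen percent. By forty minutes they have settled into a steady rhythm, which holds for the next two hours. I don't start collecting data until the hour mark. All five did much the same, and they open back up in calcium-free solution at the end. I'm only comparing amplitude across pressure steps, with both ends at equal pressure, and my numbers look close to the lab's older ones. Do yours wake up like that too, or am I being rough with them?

That's a normal way for these vessels to wake up, and nothing you describe suggests rough handling. They're usually quiet while warming, then twitch irregularly as tone develops and the pacemaker settles. The fifteen percent narrowing is healthy spontaneous tone, as the reopening in calcium-free solution confirms.

Damaged vessels tend to stay dilated, leak, develop a fixed local pinch or fade early. Yours hold a rhythm for two hours and match the lab's older numbers, so keep starting at the hour mark and carry on with your pressure steps.

It's worth jotting down the time to first contraction and the settled diameter for each preparation. These five give you a good reference for spotting an off day later.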